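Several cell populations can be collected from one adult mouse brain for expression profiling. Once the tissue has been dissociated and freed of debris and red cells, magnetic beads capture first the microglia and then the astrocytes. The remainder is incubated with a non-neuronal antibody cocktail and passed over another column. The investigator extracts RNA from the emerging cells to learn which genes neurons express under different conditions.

These cells share only their failure to stick to a column. Sometimes nine in ten or more are neurons, while at other times endothelial cells or oligodendrocytes are plentiful. Sequencing them unchecked risks mistaking a shift in cell mixture for a change in expression.

Begin with a practice isolation and RT-qPCR, setting Pecam1 and Cldn5 (endothelium), Olig2 (oligodendrocytes) and Rgs5 (pericytes) against Map2. Where endothelium survives, supplement the 20 µL of anti-biotin beads with about 10 µL of CD31 MicroBeads, incubate for 12 minutes at 2–8°C, and separate as usual. This does not target pericytes. Where oligodendrocytes survive, try anti-O4 MicroBeads before the cocktail.

Laboratories disagree on how much extra depletion is needed, and support for it is limited. Check it on matched halves of one suspension: every cycle that CD31 beads add to Ct(Cldn5) − Ct(Map2) represents roughly a halving of relative endothelial signal.

Harvests span tens of thousands to hundreds of thousands of cells or more, so measure your own. Standard libraries need around 100 ng of RNA, and smaller amounts require a low-input method applied uniformly across the comparison.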